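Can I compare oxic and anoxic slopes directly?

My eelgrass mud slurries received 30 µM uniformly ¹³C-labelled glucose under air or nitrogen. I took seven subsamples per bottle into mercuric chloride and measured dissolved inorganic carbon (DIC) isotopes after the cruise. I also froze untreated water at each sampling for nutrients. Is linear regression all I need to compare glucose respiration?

Measure the labelled glucose in that frozen water before fitting anything, and use it to screen each DIC vial. Mercuric chloride does not always stop sediment microbes, even at millimolar levels. Your spike holds 180 µM ¹³C, so respiring just a tenth on the voyage home would add 18 µM. Such additions lower the slope if they affect early vials and raise it if they affect late ones.

Run the frozen samples by gas chromatography–mass spectrometry against standards of matching salinity. Then check each pair:

[DIC] × (measured − natural ¹³C atom fraction) ≤ 6 × (starting − remaining labelled glucose).

The left side should be close to zero in your first samples. Leave out any vial that breaks the inequality by more than the combined analytical error, and say so when reporting. Regress the others, correcting for withdrawals, headspace CO₂ and dilution, and divide by the labelled share of the glucose pool.

Biomass and fermentation leave slack in this balance, so minor failures can go undetected. How common failures are is unknown, so also compare fresh and stored vials of fixed, spiked slurry water.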